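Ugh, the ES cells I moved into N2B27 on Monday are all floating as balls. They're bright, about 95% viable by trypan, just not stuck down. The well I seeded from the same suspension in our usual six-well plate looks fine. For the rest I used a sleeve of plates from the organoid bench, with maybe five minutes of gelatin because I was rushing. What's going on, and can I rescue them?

My bet is the plates. A sleeve from the organoid bench is probably suspension (untreated) or ultra-low attachment plastic, and your good well clears the cells and medium. Bright balls at 95% viability should rescue well.

Check the sleeve label. If it says tissue culture treated, blame the short gelatin coat, which matters more in N2B27 because there is no serum to supply attachment proteins. Either way, I'd replate today, before the centres start to die or differentiate:

1. Coat your usual plates with 0.1 to 0.2% gelatin for at least 30 minutes at 37°C.
2. Collect the balls, spin at 200 g for 3 minutes and rinse in PBS.
3. Add 0.5 to 1 ml Accutase for about 5 minutes at 37°C, then pipette gently to single cells. Intact balls tend to stay as clumps.
4. Dilute in 10 ml DMEM/F12 with 0.1% BSA, spin at 300 g for 3 minutes and resuspend in fresh medium with your usual supplements.
5. Seed 1 to 2 × 10^5 cells per six-well well and leave them undisturbed overnight. Feed down the wall, as colonies grip loosely in N2B27.

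They should be attached by morning, with domed colonies in two or three days. If they still float, use laminin at about 10 µg/ml for at least two hours at 37°C, ideally over poly-L-ornithine. Alternatively, add 1% FBS overnight if the experiment tolerates serum. With precious cells, set up one such well alongside the gelatin now.

If the medium contained 2i and LIF, a few days in suspension does little harm, and you can use them after a passage of normal morphology. If it was plain N2B27, they have started differentiating as aggregates, so restart any timed experiment from undifferentiated stock. Keep the good well going as your backup, and don't bother recoating the borrowed plates if they are ultra-low attachment, since that surface resists protein binding.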